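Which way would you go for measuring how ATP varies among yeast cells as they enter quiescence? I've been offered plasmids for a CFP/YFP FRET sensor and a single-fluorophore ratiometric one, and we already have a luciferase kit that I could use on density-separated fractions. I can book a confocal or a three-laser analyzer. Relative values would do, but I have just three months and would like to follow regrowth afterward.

I'd use the single-fluorophore sensor on the confocal, assuming it is QUEEN or similar. QUEEN-2m works in yeast, and imaging lets you link a cell's ATP to its own regrowth. Check that you have 405 and 488 nm excitation, collecting about 500 to 550 nm for both.

Integrate it under a strong constitutive promoter, then sample log phase, the diauxic shift, and days two, four and seven. Image a few hundred cells from each of three cultures in concanavalin A-coated dishes. Keep them in their spent medium, because washing can change ATP within minutes. Then add fresh medium and follow budding every ten minutes for six to twelve hours.

The main trap is pH, which can shift either sensor's ratio. When glucose runs out, a subset of cells can acidify strongly and also regrow poorly, mimicking a link between ATP and regrowth that no average pH correction will remove. Spend the first few weeks checking that with a parallel pHluorin strain or an ATP-insensitive sensor. If the control splits into two populations, a similar split in your sensor can't be credited to ATP alone. Include untagged cells for autofluorescence and a depletion control with 20 mM 2-deoxyglucose in glucose-free medium, and hold temperature constant.

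The analyzer is better for large distributions if it has a violet laser, but cannot follow individuals. I'd choose FRET only if it already works in yeast locally and you have suitable CFP excitation. Luciferase gives only fraction averages, but makes a good independent check and fallback.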